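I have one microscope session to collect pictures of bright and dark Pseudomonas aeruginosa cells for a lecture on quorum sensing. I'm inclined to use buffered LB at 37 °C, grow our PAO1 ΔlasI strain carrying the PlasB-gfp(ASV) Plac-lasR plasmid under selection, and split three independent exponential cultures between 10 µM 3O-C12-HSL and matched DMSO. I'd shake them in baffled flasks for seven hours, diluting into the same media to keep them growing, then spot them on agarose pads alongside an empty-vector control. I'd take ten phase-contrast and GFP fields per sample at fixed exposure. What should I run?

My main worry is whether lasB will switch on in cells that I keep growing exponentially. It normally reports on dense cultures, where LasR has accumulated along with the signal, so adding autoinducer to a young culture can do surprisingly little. It helps to trace where these cells get their receptor. Deleting lasI removes signal synthesis and leaves chromosomal lasR intact, so I have a native supply even if the borrowed lac promoter on the plasmid turns out to be weak. Young cultures may respond less than dense ones, but I am giving multiple reporter copies a generous dose for seven hours, and partial induction would be enough for a slide.

The signal should last, because the LB is buffered and every dilution replenishes it. The DMSO cells cannot make their own and should stay dim, with the empty-vector cells showing how much of any glow is autofluorescence. Ten fields take only minutes, so little GFP should be lost on the pads.

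I'll run the experiment unchanged. These reporters do not respond equally strongly in everyone's hands, so I'll begin the session by looking at one induced and one DMSO pad, choose an exposure that shows the difference, and use it throughout.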